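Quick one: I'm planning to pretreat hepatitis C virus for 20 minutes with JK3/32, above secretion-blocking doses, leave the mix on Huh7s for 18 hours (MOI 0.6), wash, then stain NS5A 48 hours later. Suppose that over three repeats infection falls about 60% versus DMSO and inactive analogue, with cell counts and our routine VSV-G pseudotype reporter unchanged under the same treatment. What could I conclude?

Let's draw the timeline: the drug meets virus for 20 minutes, stays with virus and cells for 18 hours, and is then washed away for the remaining 48. Because the cells are exposed too, we should ask whether this higher dose impairs their clathrin-mediated endocytosis, which HCV needs. To explain a 60% loss, that impairment would have to be substantial. VSV-G pseudotypes also depend on clathrin uptake and endosomal acidification, and they are unaffected by the same treatment. The two routes differ in detail, but a general uptake defect of that size is unlikely. Unchanged cell counts argue against toxicity, and the inactive analogue argues against a nonspecific property of the scaffold.

Next we can ask whether we are just seeing the known secretion block, through reduced secondary spread. Little progeny virus is released in the first 18 hours, so most secretion happens after the wash. Retained drug would have to stay effective for many more hours, and spread would have to supply most of the control signal. At an MOI of 0.6, we expect roughly 45% of cells to be infected by the inoculum alone. Even if spread took the controls to 100%, abolishing it would give only about a 55% drop. It could contribute, but it is a poor explanation for the whole effect.

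Finally, 18 hours covers translation and the start of RNA replication as well as entry. A replication effect is less likely for a p7 inhibitor, since p7 is dispensable for that step, but this schedule cannot locate the target precisely.

We can conclude that JK3/32 selectively inhibits an early stage of HCV infection by about 60% at this dose, most likely entry, without generally disrupting endocytosis. That is consistent with a role for virion p7. To claim that target directly, we would want activity after removing free drug from treated virions, no effect when it is added after entry, and ideally a loss of sensitivity with a resistant p7 variant.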